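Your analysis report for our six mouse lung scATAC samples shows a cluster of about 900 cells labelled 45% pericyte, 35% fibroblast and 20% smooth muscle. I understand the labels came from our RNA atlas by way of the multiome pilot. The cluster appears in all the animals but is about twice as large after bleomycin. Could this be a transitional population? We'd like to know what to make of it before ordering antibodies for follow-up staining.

It could be, but my best bet is a cluster of related mural cells and fibroblasts that the analysis hasn't separated. Those percentages count each cell's best matching label, so they don't show that any individual cell is intermediate. I'd hold the antibody order for a day or two of reanalysis.

The next likeliest explanation is an injury state missing from the atlas or multiome pilot, especially if either came from untreated lung. Activated fibroblasts turn on contractile genes after bleomycin and can attract pericyte or smooth muscle labels. Doublets or weak nuclei are the third possibility, and both can increase in fibrotic tissue. Presence in every animal argues against one bad preparation but fits all three.

First compare fragment counts, TSS enrichment and doublet scores with neighboring clusters, and remove suspect cells. Then recluster the mesenchyme alone with freshly called peaks. Inspect Higd1b and Cox4i2 for pericytes, Pdgfra and Tcf21 for fibroblasts, Myh11 and Cnn1 for smooth muscle, and Cthrc1 and Postn for activation. If the labels separate with their markers, it's a mixture. If activation loci dominate, annotate against a bleomycin reference. A transition becomes plausible if good singlets show a gradient between programs, particularly if RNA from matching multiome cells agrees.

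If the labels stay mixed and the transfer used peaks, repeat it through the same multiome with gene activity scores. Pooling sparse counts by gene can reduce mislabelling, though it may not help types this close, so check on held-out pilot cells.

Also check the doubling per animal as a fraction of mesenchymal cells. Loss of other populations can inflate it, and six animals give limited precision.

If the population holds up, I'd stain for PDGFRα, NG2 and αSMA, with CD31 to locate vessels, and use confocal imaging because adjacent cells can look double positive. If it looks like activated fibroblasts, Cthrc1 RNA in situ hybridization is the better purchase. Either can locate the state, but demonstrating that one cell type becomes another would take lineage tracing.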